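Dear student,

When two stains for DNA damage fade together, it is easy to conclude that the DNA has been mended. In some repair mutants, it is still broken. Both stains report one alarm pathway, which may be faltering, and it takes a physical assay of the DNA to reveal the breaks.

Yeast can mislead us too. A lawn growing beside a killer strain may show no clearing, no death stain and no loss of colonies, yet respond by slowly forming elongated cells. All three tests ask only about growth or survival. In each case, several witnesses share one weakness, and so they err together.

Now for your project.

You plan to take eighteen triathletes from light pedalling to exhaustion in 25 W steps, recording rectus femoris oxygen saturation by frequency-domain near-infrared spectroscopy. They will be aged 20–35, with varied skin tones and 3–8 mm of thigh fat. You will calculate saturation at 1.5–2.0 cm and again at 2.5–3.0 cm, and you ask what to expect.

Your two pairs are like the two stains, and the tissue they both cross is their shared pathway. Expect falls that nearly match. But as with the yeast, part of the response can go unrecorded by every readout. Fat resembles muscle in saturation at rest and changes less with effort, so both falls will probably be too small, especially under the thickest layers.

Please don't write that agreement shows fat to be negligible in these lean people. The slope method largely cancels their skin pigment, but fat occupies part of the measured volume. Measure its thickness at each probe site, then fit fall = a + b × thickness for each pair, giving b with its confidence interval. If b is negative, ask whether sex or fitness explains it. Compare total hemoglobin as well, since a higher long-pair value suggests layering even when saturations match. Where falls track thickness, call them probably attenuated, and allow for thickness when comparing athletes.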